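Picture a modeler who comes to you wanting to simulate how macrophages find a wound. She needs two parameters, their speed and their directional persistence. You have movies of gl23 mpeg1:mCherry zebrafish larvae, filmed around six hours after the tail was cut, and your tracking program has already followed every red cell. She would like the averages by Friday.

Those averages would make her macrophages too fast and too direct, because this line also marks some neutrophils, which travel faster and straighter. They might account for one red cell in four.

Film again with mpx:GFP (i114) in the same animals. Assign any cell uniformly filled with both colors to the neutrophils, and calculate her parameters from the remaining red cells. A green inclusion alone doesn't disqualify a macrophage. And don't simply discard the fastest quarter. That proportion is thinly established and shifts with reporters and injury, so count your own double-positives.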